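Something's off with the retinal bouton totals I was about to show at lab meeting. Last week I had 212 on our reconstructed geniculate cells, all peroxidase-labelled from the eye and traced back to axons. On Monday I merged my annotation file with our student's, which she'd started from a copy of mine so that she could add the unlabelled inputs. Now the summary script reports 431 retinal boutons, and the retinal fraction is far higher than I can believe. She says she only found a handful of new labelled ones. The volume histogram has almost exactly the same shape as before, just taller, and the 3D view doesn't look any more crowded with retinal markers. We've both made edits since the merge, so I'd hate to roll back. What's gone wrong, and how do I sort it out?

The merge almost certainly duplicated your original boutons, because her file already contained them. Twice 212 is 424, and seven new ones would make 431. The copies sit on top of each other, which explains both the unchanged 3D view and the taller histogram.

You needn't roll back. Pause editing, back up the current file, and export the boutons with their coordinates, volumes and labels. Sort by position, since merging may have assigned new IDs. You should find about 212 identical or nearly identical pairs.

Keep one of each identical pair. Where the copies differ, compare them with your premerge file and carry the edits and links over to the survivor. Check near matches in the images so you don't remove real neighbours, and review unpaired originals in case one of you deliberately deleted the other copy. Look for duplicated axons and dendrites too, as these would distort densities.

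Rerun the summary, expecting about 219 retinal boutons, give or take later edits, and recalculate the fraction. If lab meeting comes first, show 212 as last week's count and leave the fraction out. In future, have her add annotations in a separate layer and merge only that.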